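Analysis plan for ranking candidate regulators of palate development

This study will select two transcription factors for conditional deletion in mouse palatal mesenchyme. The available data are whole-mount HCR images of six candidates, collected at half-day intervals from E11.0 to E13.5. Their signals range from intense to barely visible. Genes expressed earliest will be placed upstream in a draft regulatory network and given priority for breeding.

Ordinarily we would rank genes by first whole-mount signal, but that can date faint transcripts late and wrongly place them downstream. We will instead derive all six onsets from HCR on serial fresh-frozen sections, extending backward through apparently negative stages until sections show nothing. Detection must exceed no-probe controls across adjacent sections and several embryos. Higher probe concentrations and staining outside the palate will not count as validating absence. Tied genes will remain unordered. Because evidence for this bias is sparse, we will compare preparations gene by gene before choosing deletions.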